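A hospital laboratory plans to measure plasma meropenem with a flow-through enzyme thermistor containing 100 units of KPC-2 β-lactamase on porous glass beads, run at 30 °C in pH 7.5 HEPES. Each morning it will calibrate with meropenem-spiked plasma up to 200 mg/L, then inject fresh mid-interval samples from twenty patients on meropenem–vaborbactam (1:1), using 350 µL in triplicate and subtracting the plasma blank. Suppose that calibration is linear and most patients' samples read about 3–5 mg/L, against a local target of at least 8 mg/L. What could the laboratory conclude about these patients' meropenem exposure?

If these readings were wrong despite linear calibration, I would look for something present in patients but absent from the calibrators and blank. That is vaborbactam, a potent inhibitor of KPC-2 that dissociates over hours. Inhibited enzyme hydrolyses less meropenem and produces less heat, which the instrument reports as less drug.

Could 100 units provide enough spare capacity? I estimate very roughly tens of nanomoles of enzyme, depending on its specific activity and the substrate defining the unit. A 350 µL injection containing a plausible 15 mg/L vaborbactam delivers about 18 nmol. Even with incomplete capture, the first few samples could disable much of the column, and there are sixty injections. Buffer washes would restore little between them. Morning calibration precedes this damage, and blank subtraction cannot correct it.

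Low concentrations are possible with rapid renal clearance, but I would expect substantial under-reading here, probably worsening through the run. The laboratory cannot conclude that these patients are below 8 mg/L and should not increase doses on these results. It should reassay promptly stabilised samples by LC-MS/MS or HPLC. Reinjecting a meropenem standard after patient samples should expose the lost response. Adding vaborbactam to calibrators would not fix cumulative inhibition, so a thermistor assay would need a validated, vaborbactam-insensitive enzyme, such as a metallo-β-lactamase.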